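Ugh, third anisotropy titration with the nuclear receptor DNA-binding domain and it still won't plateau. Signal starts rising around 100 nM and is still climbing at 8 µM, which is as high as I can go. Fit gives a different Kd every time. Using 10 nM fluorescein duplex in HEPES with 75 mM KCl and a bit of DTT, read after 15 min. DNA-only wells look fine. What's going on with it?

Most likely you're seeing specific binding followed by nonspecific loading of more protein onto the DNA. These domains are basic, and 75 mM KCl favours that. With no upper plateau, the fit can trade Kd against amplitude, hence the wandering values.

Next time, run your duplex and a scrambled one side by side at 75 and 150 mM KCl, with 0.01% Tween 20. If the scrambled probe also climbs at micromolar protein, that's your answer. Use the salt that best separates them, going to 200 mM or adding about 10 µg/mL poly(dI-dC) if needed, though competitor makes the Kd apparent. Trim long flanks to three or four base pairs. Fit any remaining rise with a linear nonspecific term shared with the control.

The next suspect is aggregation or scatter. Spin the protein for ten minutes at top speed, read protein-only wells, and check total intensity across the titration. Rereading at 45 minutes will reveal drift. If intensity changes only with probe present, the protein may be contacting the dye, so move it to the other end.

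If binding is simply weak, the zinc fingers may be partly inactive. Use fresh protein with 10 µM ZnCl2, TCEP and no EDTA, and check that the half-site spacing suits your receptor and whether it needs a partner such as RXR.

Should it stay ambiguous, an EMSA will separate monomer, dimer and higher complexes.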